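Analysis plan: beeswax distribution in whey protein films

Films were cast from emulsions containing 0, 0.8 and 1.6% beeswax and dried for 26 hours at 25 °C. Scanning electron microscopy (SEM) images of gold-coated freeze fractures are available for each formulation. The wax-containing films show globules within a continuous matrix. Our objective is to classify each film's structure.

The usual first move would be to score these images for layers and, finding none, classify the films as dispersed. That procedure favors one answer. A coated fracture mainly displays topography, and neighboring wax-rich and protein-rich regions may appear seamless. Globules establish only that part of the wax is internal. Classification will therefore rest chiefly on stained sections and inspection of both faces.

1. Beeswax will be colored with Sudan III before emulsification, and films will be recast on the original schedule.
2. A portion of each stained emulsion will stand at 25 °C for at least 26 hours. Colored cream will count as a warning of segregation, without predicting which face receives more wax.
3. Cross-sections will be viewed at about 200× by differential interference contrast microscopy. Both edges will be scored for dye-rich bands, with the 0% film controlling for optical edge effects. The underside requires equal attention because it can carry a layer even when the emulsion creams upward.
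4. Top and bottom surfaces will be imaged separately by SEM at about 1000–2500×. Several fields will be searched for porous crusts or irregular coatings on protein particles, as coverage may be patchy.
5. Water contact angle, gloss and water vapor permeability will be compared with the control. A higher angle with lower gloss and permeability will count only as support, because roughness and lipid chemistry also contribute.

Films with bands and internal globules will be reported as partly stratified with some dispersed wax. A dispersed classification will require stain throughout the thickness and consistent surface findings. An absent infrared wax carbonyl peak will not overrule visible bands, and fracture images will not be used to judge emulsion stability.

Evidence that fractures conceal layers is qualitative and narrow, so this plan tests for stratification without presuming it.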